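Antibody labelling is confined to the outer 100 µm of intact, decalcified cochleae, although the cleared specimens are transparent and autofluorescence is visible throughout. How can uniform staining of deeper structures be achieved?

The likeliest problem is antibody penetration, since autofluorescence at depth shows that light is getting through. I would permeabilise more thoroughly and stain for longer at 37°C, replenishing the antibody. These are starting conditions for rodent cochleae:

1. Open access routes. Remove the stapes, open the round window, make a small apical hole and gently flush each solution through the scalae.
2. Limit fixation to between 2 hours and overnight in 4% paraformaldehyde at 4°C, because excess crosslinking slows diffusion.
3. Decalcify completely in 10% EDTA at pH 7.4, usually 3 to 5 days for mice and 1 to 3 weeks for rats, then trim surplus bone.
4. Delipidate before staining, using methanol and dichloromethane as in iDISCO+, or CUBIC-L for methanol-sensitive epitopes. Block for 1 to 2 days in 5% serum with 0.5% Triton X-100.
5. Incubate in primary for 7 to 14 days with rocking, starting near 1:100 to 1:200 in blocking buffer with 5% DMSO and 0.02% azide. Replace it every 3 days.
6. Give the secondary 5 to 7 days, washing for 1 to 2 days after each antibody. Far-red Fab fragments are useful because they diffuse faster and avoid most autofluorescence.

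To find the limiting step first, cut open one stained cochlea and image the cut face. If the centre is labelled, the loss is optical, so check refractive index matching and increase laser power with depth. Otherwise, return the halves to buffer and restain one with secondary alone and the other with both antibodies. Central signal with secondary alone means the secondary was limiting, while signal only with both implicates the primary. If neither works, suspect epitope masking or damage, and test lighter fixation or antigen retrieval on sections.

A persistent, intensely bright rim suggests that abundant antigen is consuming the antibody, so increase the amount two- to fourfold. If that fails, hemicochleae or 100 to 200 µm vibratome sections will stain through with the penetration you already have.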